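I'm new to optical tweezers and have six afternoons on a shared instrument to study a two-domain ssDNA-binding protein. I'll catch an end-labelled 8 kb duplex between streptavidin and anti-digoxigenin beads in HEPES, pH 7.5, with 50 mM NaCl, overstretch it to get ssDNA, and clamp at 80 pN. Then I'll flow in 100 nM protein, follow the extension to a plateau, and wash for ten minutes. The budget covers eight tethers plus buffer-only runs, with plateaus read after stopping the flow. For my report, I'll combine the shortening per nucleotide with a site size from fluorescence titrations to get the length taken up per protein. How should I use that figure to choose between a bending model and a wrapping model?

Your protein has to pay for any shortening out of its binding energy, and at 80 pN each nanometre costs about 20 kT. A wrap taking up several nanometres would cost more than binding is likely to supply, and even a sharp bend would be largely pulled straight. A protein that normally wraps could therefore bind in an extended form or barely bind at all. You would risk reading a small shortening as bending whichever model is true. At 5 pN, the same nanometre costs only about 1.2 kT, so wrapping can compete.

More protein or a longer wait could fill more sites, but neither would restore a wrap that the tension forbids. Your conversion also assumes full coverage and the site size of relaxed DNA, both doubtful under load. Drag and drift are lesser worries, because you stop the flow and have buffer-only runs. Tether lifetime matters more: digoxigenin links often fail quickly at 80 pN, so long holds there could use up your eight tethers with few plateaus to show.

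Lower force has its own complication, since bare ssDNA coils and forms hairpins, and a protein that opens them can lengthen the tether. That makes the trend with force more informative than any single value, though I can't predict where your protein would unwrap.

Even that trend assumes that one strand carries all the tension both before and after binding. Does your preparation guarantee this? Overstretching peels the complement but can leave it hanging from the tether, within easy reach of a two-domain protein. If the protein joins the strands, each might feel as little as 40 pN under your 80 pN clamp. The extensible freely jointed chain then predicts a loss of about 0.05 nm per nucleotide from elasticity alone. Multiplied by a site size, that could pass for a convincing length taken up per protein.

Removing the complement removes the ambiguity. Attach both beads through the same strand and digest the other with an exonuclease, then measure bare and protein-bound extension at about 10, 20 and 40 pN. Include a brief comparison with melted duplex at 80 pN. If most of the shortening disappears on the single strand at similar occupancy, strand coupling is the likely cause. Only the single-strand values should enter either conformational model.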